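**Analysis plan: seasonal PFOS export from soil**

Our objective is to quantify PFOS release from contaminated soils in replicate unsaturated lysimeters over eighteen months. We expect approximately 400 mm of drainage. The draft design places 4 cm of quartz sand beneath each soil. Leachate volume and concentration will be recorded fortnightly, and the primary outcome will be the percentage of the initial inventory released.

Leachate alone could understate this outcome, because drained sand holds PFOS at air-water interfaces. At a provisional 65 mm per centimetre, the proposed bed would delay breakthrough by 260 mm. Our limit will be 40 mm, a tenth of expected drainage, so we will substitute stainless mesh on a perforated plate. Since the estimate is uncertain severalfold and the substitute unproven, we will first compare PFOS and bromide transport under realistic unsaturated flow. Reported release will include PFOS extracted from the support and its retained water at dismantling.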